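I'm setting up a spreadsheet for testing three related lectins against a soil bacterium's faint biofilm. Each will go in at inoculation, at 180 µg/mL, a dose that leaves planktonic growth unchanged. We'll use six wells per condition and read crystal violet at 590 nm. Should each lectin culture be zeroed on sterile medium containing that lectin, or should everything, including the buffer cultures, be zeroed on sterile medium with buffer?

Most reviewers would ask whether the lectins simply slow growth, which your choice of dose already answers.

Your options differ in whether they treat a reading as two independent parts, one from the cells and one from the additive. That picture fails if either part changes the other, and a seemingly well-matched blank can then be much too large.

Lectins probably leave a dye-binding layer on the well, which bacteria may digest or displace. Against a faint biofilm, individual blanks could make the stickiest lectin look like your best inhibitor.

Take the second option. A protein's crystal violet background isn't necessarily additive, and sterile wells containing it can even outstain the treated culture. Keep those wells on every plate, but report them as an interference control for each lectin.

Give the spreadsheet two columns: D, the lectin culture minus the buffer culture, and I, sterile lectin minus sterile buffer. Test D across independent experiments. The common blank leaves in whatever background persists, so, assuming that is between none and all of it, the true effect lies between D − I and D, apart from sampling error. Extra dye cannot explain a clearly negative D, but check a positive D smaller than I by counting viable attached cells.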